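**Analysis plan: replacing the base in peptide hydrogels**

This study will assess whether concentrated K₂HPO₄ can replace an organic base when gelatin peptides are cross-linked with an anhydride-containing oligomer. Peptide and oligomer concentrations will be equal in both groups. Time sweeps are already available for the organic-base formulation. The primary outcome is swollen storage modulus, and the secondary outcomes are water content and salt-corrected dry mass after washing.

Phosphate gels will enter the analysis only if the peptide and base were recorded as completely clear before oligomer addition. These two stocks form a precipitate on contact, and starting the reaction before it redissolves yields heterogeneous, weaker gels. Combining everything at once would therefore confuse poor mixing with an effect of the base.

One volume of 0.87 M K₂HPO₄ will be mixed thoroughly with four volumes of 37.5% (w/v) peptide for no less than 30 s, and longer if cloudy. An equal volume of 7% oligomer in DMF will then be added to this premix, defining time zero, before a 5 s vortex and immediate casting. Operators will neither reduce the phosphate nor add it last. Controls will follow the same order.

Because phosphate slows gelation roughly threefold, time sweeps will determine each group's curing time. We will report differences between groups with confidence intervals, treating independent preparations as replicates. The mixing procedure has little validation across formulations, so a pilot will confirm clearing at our concentrations. Any low modulus will first prompt a review of the clarity record.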